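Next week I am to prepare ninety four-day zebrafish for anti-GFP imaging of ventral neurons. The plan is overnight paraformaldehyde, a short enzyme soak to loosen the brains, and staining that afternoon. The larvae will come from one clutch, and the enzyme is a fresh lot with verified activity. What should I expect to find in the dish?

Dead enzyme is the familiar fear, but this lot has been checked. What catches my eye is that I am stabilising a material and then asking it to come apart. Preservation that bonds proteins together probably hinders their later digestion. Paraformaldehyde makes such bonds, so I suspect I could find ninety whole larvae, and face over seven hours of dissection.

The route known to work uses trichloroacetic acid (TCA), which precipitates proteins without cross-links, followed by collagenase. I will switch to 2% TCA, overnight at 4°C, in phosphate-buffered saline (PBS) with 1% Triton X-100. After washing, I will rock the larvae in 1 mg/mL collagenase in PBS for 10–20 minutes, washing as soon as they start to break. Gentle swirling should then leave loose eyes and intact brains, often with spinal cord attached. They will look indistinct in bright field, so I will judge a small trial batch by its anti-GFP staining.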